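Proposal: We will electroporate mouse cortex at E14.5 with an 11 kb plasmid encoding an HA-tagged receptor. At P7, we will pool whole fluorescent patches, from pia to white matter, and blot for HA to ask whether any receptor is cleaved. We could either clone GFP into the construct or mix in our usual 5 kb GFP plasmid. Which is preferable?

Review: Endogenous receptor won't confuse the blot, since you detect the tag.

Mixing does mean using one molecule to locate another of a different size. A field probably drives smaller molecules farther through tissue, so their recipients can differ. In cortex, the larger plasmid favors later-born, superficial neurons, while the smaller also marks earlier-born, deeper ones. That misleads anyone who assumes each green cell carries the receptor.

Your GFP, however, only shows where to cut, and you collect the full cortical thickness. Green cells lacking the construct contribute no HA signal, so they can neither create a cleavage band nor remove one. The offset may well occur without changing your answer. Skip the cloning, mix in the usual GFP plasmid, and dissect as proposed.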